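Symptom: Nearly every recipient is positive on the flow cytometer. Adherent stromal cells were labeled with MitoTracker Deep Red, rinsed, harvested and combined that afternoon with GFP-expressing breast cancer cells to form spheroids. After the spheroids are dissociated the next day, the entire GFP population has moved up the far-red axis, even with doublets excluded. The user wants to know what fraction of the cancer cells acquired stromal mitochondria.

Most people first add a few rinses or raise the gate. Rinses mostly remove dye outside the cells, however, and donors go on releasing their internal dye inside the spheroid. This labels the recipients' own mitochondria and can bury rare transfer under a signal that no gate will reliably separate. The remedy is to give donors about a day in dye-free medium before assembling spheroids.

1. On the preceding day, treat an attached T75 culture with 100 nM MitoTracker Deep Red in 10 mL complete medium for 20 minutes at 37°C.
2. Follow a thorough PBS rinse with five 10 mL washes of growth medium.
3. Add 12 mL dye-free medium and incubate for 24 hours. Overnight is the minimum, and the timing should match across experiments.
4. Pour off that medium, rinse with PBS, trypsinize, neutralize and pellet the cells. Wash them twice in 10 mL medium.
5. Count the cells and form spheroids, initially with one donor per recipient.

Alongside each assay, let some of the prepared donors condition medium for the full co-culture period, filter it, and apply it to recipients. The last rinse is an inadequate substitute because it misses later release. Background equals the percentage positive in this control minus the percentage positive when the donors are unstained.

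The one-day recommendation comes from microscopy with one dye and few cell types, and a cytometer may see fainter leakage. Try rests of 1, 6, 16 and 24 hours on your instrument. Accept one that leaves background near zero, recipient median fluorescence unshifted and donors bright, remembering that fast division dilutes the label.

Dye may still pass through contacts in a packed spheroid. Examine confocal stacks for individual labeled mitochondria, since an evenly stained network suggests leakage. Check for organelle movement by time-lapse, and verify key results with donors expressing a mitochondrially targeted fluorescent protein.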